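When part of a model is fixed wrongly, the parts left free compensate. A voltage-sensitive dye, for example, is calibrated against voltages calculated from assumed ion permeabilities. Exaggerating the sodium and chloride permeabilities narrows the calculated range, so the fitted sensitivity rises to match. The calibration looks excellent, yet later voltage changes come out too small.

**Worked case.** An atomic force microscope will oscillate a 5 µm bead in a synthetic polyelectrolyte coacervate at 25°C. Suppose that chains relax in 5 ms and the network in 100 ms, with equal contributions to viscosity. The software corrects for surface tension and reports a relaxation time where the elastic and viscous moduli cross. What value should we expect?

The software has a built-in premise too, and only one output to take up its error. A single relaxation mode corresponds to the assumed permeabilities, and the reported time to the dye's sensitivity.

The direction must be calculated. Once the fast mode's viscosity is above about a quarter of the slow mode's, the inverse crossover frequency falls nearer the fast time. Here the ratio is one, so expect a single crossing at about 5.5 ms, eighteenfold short of the network time.

To measure reconfiguration, export both moduli and fit them simultaneously to two Maxwell components with shared, nonnegative parameters. Sweep from well below 10 rad/s to above 200 rad/s to cover both modes. Verify that the fitted viscosities sum to the low-frequency viscous modulus divided by angular frequency, and report the slower time.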